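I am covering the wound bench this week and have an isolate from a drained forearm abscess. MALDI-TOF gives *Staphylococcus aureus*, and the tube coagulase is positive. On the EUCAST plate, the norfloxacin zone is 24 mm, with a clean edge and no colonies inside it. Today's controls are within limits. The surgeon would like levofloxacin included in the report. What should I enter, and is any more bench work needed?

Enter levofloxacin as "susceptible, increased exposure" (I). EUCAST permits that inference when the norfloxacin zone is at least 17 mm, and you need no further testing to make it.

A passing zone can mislead when a species normally gives such large zones that it can lose over 10 mm and remain above the cutoff. That happens in *Staphylococcus pettenkoferi*, which typically measures around 36 mm and can be levofloxacin resistant at 22–25 mm. In that organism, a reading like yours would call for a levofloxacin minimum inhibitory concentration before reporting.

Your isolate, however, is *S. aureus*, with two identification results in agreement. The screen is well validated in this species, and 24 mm is an ordinary zone for it, so there is no large loss of diameter to explain. With a clean edge and acceptable controls, you can take the reading at face value.

Release the result today with your standard comment that category I means treatment is likely to succeed when the increased-exposure dosing regimen is used.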